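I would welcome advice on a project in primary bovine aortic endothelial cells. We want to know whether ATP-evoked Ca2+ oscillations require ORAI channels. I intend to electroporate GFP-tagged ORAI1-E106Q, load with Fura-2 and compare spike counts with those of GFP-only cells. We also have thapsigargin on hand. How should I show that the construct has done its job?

Most people would empty the stores with thapsigargin, restore Ca2+ and accept a flat trace as proof. That does not establish complete block during oscillations. In HEK293 cells, E106Q flattens the add-back while carbachol spiking can continue. In HSG salivary cells, it largely stops the spiking. Your endothelial cells could behave either way with ATP, so test the construct during the ATP response.

Find a dose at which most control cells oscillate. Record GFP-only and mutant-expressing cells for 15 minutes, each with and without 5 µM Gd3+ as the reference for no entry. Keep to that concentration, because 1 mM also blocks Ca2+ extrusion and lets spikes continue without influx.

All four groups must give a first spike, and the GFP-only cells must run down in Gd3+. Otherwise, troubleshoot before interpreting the mutant.

If Gd3+ removes late spikes from mutant cells, describe the block as partial and make no claim of ORAI independence. If they already fade like Gd3+-treated controls, with no further effect of Gd3+, report functionally complete block at that ATP dose.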